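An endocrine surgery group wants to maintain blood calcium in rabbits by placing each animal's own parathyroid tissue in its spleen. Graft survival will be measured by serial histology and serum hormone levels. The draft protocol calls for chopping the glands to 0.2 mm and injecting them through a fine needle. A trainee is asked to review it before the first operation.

Question 1. Which step most deserves a second look?

The chopping does. It shortens the path for oxygen, but mouse thyroid cut this small tends to be lost in the spleen, whereas 0.5–0.7 mm pieces endure. Those grafts regain blood flow in around two days, so surface injury probably outweighs central hypoxia. For width d and injury depth t, only about (1 − 2t/d)³ stays intact.

Question 2. Must each piece be narrower than the needle's bore?

No, because soft tissue changes shape. Mouse thyroid of 0.7 mm passes through a 20G needle with an opening near 0.6 mm. Find the largest piece the spleen can take without bleeding, and then choose the needle.

Question 3. Can the group simply adopt 0.7 mm?

It cannot, since both gland and species differ, and even the mouse evidence is slight and inconsistent between labs. The trainee should propose several sizes at equal total mass, including the largest safely deliverable, and compare surviving tissue, necrosis, bleeding, and hormone output. Needle gauge should be recorded because injection may also cause damage.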